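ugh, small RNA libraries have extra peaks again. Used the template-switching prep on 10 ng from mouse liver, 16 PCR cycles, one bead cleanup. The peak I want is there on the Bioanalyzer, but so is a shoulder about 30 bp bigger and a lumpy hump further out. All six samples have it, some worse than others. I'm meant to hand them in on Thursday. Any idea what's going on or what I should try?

The hump is most likely overamplification: once primers run low, library strands anneal by their adapters and form bubbles that migrate slowly. The shoulder is more likely a real, longer product, either an extra copy of the switching oligo or longer inserts such as tRNA and snoRNA fragments, which one bead cleanup won't remove. Both are usually fixable by Thursday.

1. Test your worst sample today. Dilute a little about tenfold into fresh PCR mix with primers, run one or two cycles, clean up and rerun it on the Bioanalyzer. Whatever collapses into the main peak was bubble product, and whatever stays is really longer. If the shoulder's offset matches your switching oligo's length, suspect a double switch.

2. If everything collapses, the libraries are sequenceable as they are. Quantify by qPCR, since the Bioanalyzer and Qubit misjudge bubbles, or recondition all six the same way.

3. If the shoulder stays, recondition all six and size-select on a 6% or 8% native TBE polyacrylamide gel. Cut from about 5 bp below to 10 bp above your peak, assuming you want miRNAs. Crush, elute overnight, precipitate with glycogen and recheck. Reconditioning first matters because good molecules trapped in bubbles would be cut away. A Pippin with a 3% cassette is quicker if you have one, but beads won't resolve 30 bp cleanly.

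4. If recovery is too low, reamplify leftover cDNA with about 12 or 13 cycles, or use a small qPCR to pick a cycle number before the plateau. For any fresh prep, check RNA integrity first, and try half the switching oligo if double switching looks likely.

Keep half of each library in reserve, and send the facility your traces now. They may accept a modest shoulder, which mostly costs reads, or size-select for you. If the samples are indexed, pooling by the molarity of the wanted peak leaves you only one band to cut.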